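You might take an empty purification column to mean that your cells made no protein. With the enzyme ACE2, you could be wrong. Insect cells secrete it normally, but during culture it loses the tag used to capture it, probably by trimming that tag off itself.

Or take a beetle that excretes a breakdown product of a plant defence compound. During purification, the product spontaneously swaps an amino group for a hydroxyl, and you may credit a beetle enzyme with chemistry that happened on your bench. Both mistakes assign to biology a change that occurred during an overlooked interval.

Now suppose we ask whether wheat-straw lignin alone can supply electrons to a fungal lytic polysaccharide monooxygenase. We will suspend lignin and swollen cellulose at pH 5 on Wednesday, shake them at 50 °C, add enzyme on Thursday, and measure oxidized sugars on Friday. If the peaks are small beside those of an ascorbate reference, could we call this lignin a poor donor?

Where is our overlooked interval? The ingredients have a whole day together before the test begins, and whatever they become is what gets tested. Wednesday's slurry is our culture medium or beetle extract, and "poor donor" is our premature verdict.

The analogy goes no further, because the chemistry here is unknown. Soluble phenolics appear to deliver the electrons, yet that warm day can lower the yield even when you discard nothing. And ascorbate normally gives more product anyway. We could be rejecting a useful lignin.

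To judge it, add fresh lignin, cellulose and enzyme together. Don't soak and wash the lignin, which can leave only traces of activity. Use 10 mg/mL with 2% cellulose, and allow 24 hours. The penalty isn't seen in every laboratory, so run Wednesday's schedule alongside, in replicate, and compare blank-corrected peak areas after equal time with enzyme.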